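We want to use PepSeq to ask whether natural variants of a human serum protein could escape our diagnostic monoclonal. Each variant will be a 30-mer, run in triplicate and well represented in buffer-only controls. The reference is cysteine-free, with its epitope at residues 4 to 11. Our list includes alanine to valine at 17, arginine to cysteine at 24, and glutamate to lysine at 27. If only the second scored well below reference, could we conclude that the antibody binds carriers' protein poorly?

A scarce peptide can give an unreliable score, but your buffer-only counts dispose of that concern.

What gives me pause is that a single replacement, well away from the recognition site, would be carrying a claim about binding strength. A capture assay reports how much material comes back. That can depend on the chemistry of whatever was added, even when the part being recognised is unchanged.

Your suspect variant leaves the epitope whole and introduces the peptide's only cysteine. It is therefore likely to score low whether or not carriers' protein binds normally, and you could end up doubting a sound diagnostic.

In PepSeq, expect a lone cysteine to reduce enrichment at any position, and don't count on dimerisation to raise it. This rests on few antibodies, and disulfide formation is only a possible explanation. Other flanking replacements can shift Z considerably up or down, with no dependable pattern.

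Add variants that place cysteine, one at a time, at several other flanking positions, and do the same with a few other amino acids. Take the median ratio of cysteine-variant Z to reference Z as the penalty, and use the remaining variants to gauge the effect of context. A similar drop at residue 24 would be no evidence of escape. Before making any claim about carriers, compare the full-length proteins by surface plasmon resonance.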